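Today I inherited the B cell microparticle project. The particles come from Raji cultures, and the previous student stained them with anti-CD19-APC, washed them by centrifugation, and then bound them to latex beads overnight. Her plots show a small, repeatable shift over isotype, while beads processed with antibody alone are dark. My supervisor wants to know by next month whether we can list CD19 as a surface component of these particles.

What would these plots look like if the particles had no CD19? They could look just the same. The dark beads argue against free antibody carrying through, but they offer no membrane for it to stick to. The isotype is a different protein and may be less sticky. Staining before coupling fixes neither gap.

I therefore need particles that lack CD19. I will check that our Jurkat and THP-1 cells are negative, then harvest all three lines in parallel from serum-free medium. Equal amounts of particle protein will get the same filtered, titrated anti-CD19-APC and identical washing and coupling. I will keep the antibody-only tube, test the antibody on blocked empty beads, and run platelet particles with anti-CD41 as my positive.

The number that matters is Raji fluorescence minus negative particle fluorescence. It has to exceed the variation among negative preparations consistently. If it does so only narrowly, I will ask for immunogold electron microscopy. If everything shifts together, I will write "no specific staining detected," remembering that the assay could miss low levels.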